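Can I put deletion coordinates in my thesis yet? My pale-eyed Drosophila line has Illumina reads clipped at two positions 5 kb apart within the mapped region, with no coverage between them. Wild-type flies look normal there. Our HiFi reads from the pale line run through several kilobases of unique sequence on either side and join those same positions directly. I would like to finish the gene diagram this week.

The usual practice is to read clipped clusters as breakpoints, which can fail when DNA missing from the reference sends reads to a matching repeat at an intact site. Your HiFi reads remove that concern, because single molecules cross the whole event, are anchored uniquely on both sides, and contain no extra sequence.

Go ahead and call the deletion. Take the coordinates from the long-read consensus, left-align them if the junction has microhomology, and state the reference version. Draw the missing 5 kb, citing the split reads and lost coverage as support.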